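Dear student,

A cell biologist would naturally assume that strong stress best tests a cell's ability to form stress granules, which are clumps of RNA and protein. Yet in prostate cancer cells given an androgen receptor blocker, receptor knockdown causes a delay that mild stress reveals and strong stress hides, probably by overriding the receptor's contribution.

Similarly, mice can perform tasks normally after many neurons in the relevant brain region have lost a receptor, possibly because the remaining neurons suffice. Recording from individual cells exposes the loss. In both cases, a system passes a test that apparently asks for less than its full capacity.

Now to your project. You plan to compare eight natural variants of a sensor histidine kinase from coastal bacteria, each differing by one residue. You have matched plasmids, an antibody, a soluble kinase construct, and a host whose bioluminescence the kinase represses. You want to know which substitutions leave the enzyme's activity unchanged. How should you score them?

Light is tempting, but it sits downstream, as granules and behaviour do, and residual kinase activity can repress it completely. Scoring by light would make natural variation look more neutral than it is. Your antibody won't help with that, since an abundant enzyme can be slow.

Easing the stress suggests lowering expression, but that remedy is untested here. Follow the neuroscientists and measure the part itself. Put each substitution into the soluble construct (or the full-length receptor, with a matching reference, if the residue lies outside that construct), purify it, and follow autophosphorylation with [γ-32P]ATP beside wild type and a phosphoacceptor histidine-to-alanine control. Use times in wild type's linear range, correct for background and protein, and repeat at least three times. Call activity unchanged only when those slopes support it.

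With best wishes,
Your mentor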